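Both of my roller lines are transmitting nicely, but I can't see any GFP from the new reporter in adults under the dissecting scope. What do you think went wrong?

My best bet is that the GFP is too faint or in too few cells for a dissecting scope. Mount about 20 rollers of mixed stages, plus embryos, and examine them at 40x or 63x on a compound microscope. Include N2 to recognize gut autofluorescence and a known GFP strain to check the optics.

If they are still dark, work through these possibilities:

1. The gene may be expressed only at certain stages or under certain conditions. Check WormBase expression data and look accordingly. If it is a germline gene, arrays are usually silenced and you need a single-copy insertion.
2. The construct may be faulty. Sequence the whole plasmid, checking promoter orientation, the GFP reading frame and any stop codon left before a fusion, and rebuild if needed.
3. The promoter may be weak or incomplete. Reinject at 50 to 100 ng/µl if you used less, or include more upstream DNA and any missing native introns, which can carry enhancers that synthetic introns lack. A quicker but less certain option is to co-inject the introns as short PCR products (2 to 6 ng/µl each) with a linear reporter and see whether GFP appears. Nuclear localization makes faint GFP easier to spot.
4. The arrays may lack the reporter, since rolling only proves that the marker is present. This is unlikely in both lines unless the mix was wrong. PCR a few rollers for GFP, and reinject a fresh mix if they are negative.

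If everything checks out, try a fosmid reporter or a CRISPR knock-in to capture distant regulatory elements, bearing in mind that a knock-in may need a confocal.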